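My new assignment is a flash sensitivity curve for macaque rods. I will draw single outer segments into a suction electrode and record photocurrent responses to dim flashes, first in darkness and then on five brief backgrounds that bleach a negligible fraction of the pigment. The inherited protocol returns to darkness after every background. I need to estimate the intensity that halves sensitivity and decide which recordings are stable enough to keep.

Can I trust those returns to darkness? I would hesitate with On parasol ganglion cells, where the retinal circuit suppresses weak dark responses by an amount that depends on previous illumination. There I would follow drift on a dim background. But my electrode collects outer segment current, upstream of that circuitry. Dim flash responses here scale linearly, and sensitivity should recover after these mild exposures. The inherited protocol is suitable.

After each background, I will let the dark current and flash response settle, then compare them with their starting values. An occasional saturating flash will give me the circulating current. A lasting loss of current or sensitivity, or a persistent change in kinetics, will be grounds to exclude that stretch.

For accepted blocks, I will divide the mean baseline-subtracted amplitude by flash strength and normalize to the dark measurements on either side. Fitting S/Sdark = 1/(1 + I/I0), with S as sensitivity and I as background intensity, will give the halving intensity I0. I see no need for an extra reference condition.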